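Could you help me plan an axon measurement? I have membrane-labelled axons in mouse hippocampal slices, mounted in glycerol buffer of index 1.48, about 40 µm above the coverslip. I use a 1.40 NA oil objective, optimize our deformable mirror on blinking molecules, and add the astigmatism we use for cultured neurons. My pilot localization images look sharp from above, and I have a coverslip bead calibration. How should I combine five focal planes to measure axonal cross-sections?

A quick merge would probably show falsely flattened axons in disconnected slabs. At 40 µm, higher-order spherical aberration remains after correction and weakens spot ellipticity, which your bead curve reads as compressed z. Sharp lateral detail cannot exclude this. Recalibration will not recover the sensitivity, so reacquire with stronger astigmatism.

1. Keep your coverslip curve of width difference, wx − wy, against z as the target.
2. Simulate spots at each plane's depth d with path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here ns is 1.48, ni is your oil's index and ρ is normalized pupil radius.
3. Refocus and subtract only the modes your mirror corrects.
4. Add trial astigmatism amplitudes, fit the spots with your own software, and keep the amplitude that best matches the target.
5. Correct the mirror in tissue, apply that amplitude and record overlapping planes. Merge them after correcting drift and focal shift.

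Axons should look hollow and coincide across overlaps, although that alone does not establish that their absolute diameters are accurate.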